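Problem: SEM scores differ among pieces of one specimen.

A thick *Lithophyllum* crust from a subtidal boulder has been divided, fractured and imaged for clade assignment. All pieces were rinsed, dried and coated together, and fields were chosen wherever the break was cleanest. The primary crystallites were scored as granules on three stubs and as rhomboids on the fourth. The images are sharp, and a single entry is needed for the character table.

Primary crystallites can look different from one tissue to the next within a single *Lithophyllum* thallus. They form regular rhomboidal plates in the hypothallus, but often appear ragged or granular in the perithallus and usually in the epithallus. Choosing fields for cleanness tends to sample the abundant perithallus, so a majority vote can give the wrong answer.

1. Identify the tissue behind each existing score at low magnification.
2. Locate the hypothallus on each stub, either at the attachment surface or overgrowing a buried conceptacle near its pore canal.
3. Rescore the outermost wall layer between its filaments in several cells. Use face-on views, and exclude radial rods and the lumen lining.
4. Enter the hypothallial shape and name the tissue. Granules in the perithallus do not conflict with it.
5. If no hypothallus survives, inspect epithallial and meristem side walls. Irregular grains alone mean that the shape is undetermined.

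This pattern is qualitative and has not appeared consistently across laboratories. Check it by imaging both hypothallus and perithallus on one fracture of a sequenced specimen.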